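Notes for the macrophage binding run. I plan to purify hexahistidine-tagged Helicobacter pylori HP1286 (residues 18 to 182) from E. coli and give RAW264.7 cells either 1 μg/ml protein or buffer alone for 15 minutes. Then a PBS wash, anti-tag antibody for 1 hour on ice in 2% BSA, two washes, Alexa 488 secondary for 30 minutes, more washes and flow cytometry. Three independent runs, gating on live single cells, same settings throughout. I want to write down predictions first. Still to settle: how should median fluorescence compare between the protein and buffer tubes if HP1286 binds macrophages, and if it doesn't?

Both tubes receive both antibodies, so autofluorescence and antibody background should be shared. RAW264.7 cells carry Fc receptors, which BSA does not block, so the buffer tube may sit well above unstained cells. That background cancels only if treatment leaves it unchanged. HP1286 or accompanying E. coli endotoxin could activate the cells, but 15 minutes followed by staining on ice allows little new receptor synthesis. Rapid trafficking might produce a small shift, but hardly a severalfold one. An Fc block would improve sensitivity.

The protein tube also contains the tag, so retention through the tag or nonspecific sticking could mimic binding. However, 1 μg/ml of a roughly 20 kDa protein is only about 50 nM. At that concentration, a soluble protein with weak incidental interactions should leave little behind after the washes. An unrelated His-tagged protein would check this if specificity is to be claimed.

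Conversely, bound protein could dissociate during staining or be internalised if the first incubation is warm. Loss would need to be nearly complete to erase a good signal. The short exposure and cold staining make that unlikely for reasonably tight binding, although weak binding could be missed.

If HP1286 binds, the protein tube should show a reproducibly higher median fluorescence than the buffer tube, probably as a shift of the whole population, with a size that cannot be predicted in advance. If it does not bind, the medians should be about equal, giving a ratio near one, with both at the antibody background level.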